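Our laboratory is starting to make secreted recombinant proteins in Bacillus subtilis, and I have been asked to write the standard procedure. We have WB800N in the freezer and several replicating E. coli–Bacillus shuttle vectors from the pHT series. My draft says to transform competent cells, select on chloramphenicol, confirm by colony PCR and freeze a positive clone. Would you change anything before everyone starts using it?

Switch to a host free of vector remnants, such as KO7, or else require direct evidence of free plasmid before freezing. KO7 lacks seven extracellular proteases, and deleting wprA matches the eight missing from WB800N.

The reason is something the usual WB800N genotype leaves out. A pBR322-derived plasmid resides in its genome, bringing bla, the ColE1 origin, partial tetA and cat broken by neo. Primers against that backbone should amplify untransformed cells, and your vectors can recombine with it to confer resistance without replicating independently.

If you keep WB800N, put these steps in the procedure, with the parent as a control throughout.

1. Restreak several colonies and screen across a vector-insert junction, recognizing that integrated cassettes also pass.
2. Patch onto neomycin. Sensitivity suggests marker replacement, although resistance does not clear a clone.
3. Miniprep after lysozyme treatment at 1 mg/mL for 30 minutes at 37 °C.
4. Base acceptance on a gel showing uncut free plasmid and a full digest matching your input DNA, both missing from the parent.
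5. Recheck accepted clones after production runs and whenever output drops.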